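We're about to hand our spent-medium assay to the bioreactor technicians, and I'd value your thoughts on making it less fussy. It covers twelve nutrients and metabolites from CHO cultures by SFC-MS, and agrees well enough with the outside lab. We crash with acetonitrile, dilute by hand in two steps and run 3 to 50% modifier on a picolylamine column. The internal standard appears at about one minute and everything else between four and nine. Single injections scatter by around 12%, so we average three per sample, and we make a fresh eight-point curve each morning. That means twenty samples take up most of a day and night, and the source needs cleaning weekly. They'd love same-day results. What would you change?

I'd raise the starting modifier first. Your internal standard elutes in nearly pure CO2, where the spray can pulse even with make-up flow, and its scatter enters every result. Check existing replicates: if raw analyte areas are tighter than the ratios, the standard is to blame. If they scatter just as badly, check the injector and make-up flow.

Start a few points below the level your first analyte needs, allowing for gradient delay, say 10% if it needs 14%. That also shortens the run. The benefit varies between systems, so compare six injections at each start and check resolution. If the standard merges with the solvent front or still scatters, use labelled standards eluting among the analytes, such as a labelled amino acid mix, plus glucose and lactate if you measure them.

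Put the standards in the crash solvent and prepare in one step, for example 10 µL of medium into 990 µL of 80% acetonitrile, then spin. Check recovery, and dilute or reduce injection volume as far as your weakest analyte allows. That should spare the source, as will diverting flow outside the standard and analyte windows if your plumbing permits.

Once single injections repeat to about 5%, drop the triplicates. Freeze single-use calibrators and QCs, and test whether a weekly curve holds, with daily low and high QCs within 15%. If it doesn't, run three or four points daily. Always recalibrate after cleaning.

At roughly twelve minutes per injection, twenty samples plus checks take about five hours. Before handover, have the technicians run twenty previously measured samples, including early and late cultures, using only the written instructions.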